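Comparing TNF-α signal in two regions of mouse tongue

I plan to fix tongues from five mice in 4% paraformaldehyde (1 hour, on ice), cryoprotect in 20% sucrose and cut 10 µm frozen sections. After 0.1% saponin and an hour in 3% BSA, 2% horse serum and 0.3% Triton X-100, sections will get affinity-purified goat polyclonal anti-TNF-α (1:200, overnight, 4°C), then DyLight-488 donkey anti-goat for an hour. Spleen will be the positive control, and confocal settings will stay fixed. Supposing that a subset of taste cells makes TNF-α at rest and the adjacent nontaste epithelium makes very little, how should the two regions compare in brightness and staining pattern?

The anti-goat secondary stands out alongside a BSA block, because BSA can carry traces of bovine IgG, which many anti-goat antibodies recognise. That could add a diffuse haze. However, both regions lie on the same section and receive the same block, and a thin coating of IgG would not single out particular taste cells. It would have to be strong enough to swamp the specific signal, which is unlikely with trace contamination and ordinary washing.

The taste buds should therefore be clearly brighter than the adjacent epithelium. Within each bud, expect some elongated, spindle-shaped cells with green cytoplasm, possibly granular or concentrated near the comparatively dark nucleus, interspersed with unstained cells. A 10 µm section samples only part of a bud, so the number of positive cells will vary between profiles. The nontaste epithelium should be close to background, and spleen should show scattered positive cells. With fixed confocal settings, the contrast will be greatest for individual positive cells, since averaging across a whole bud includes their negative neighbours.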